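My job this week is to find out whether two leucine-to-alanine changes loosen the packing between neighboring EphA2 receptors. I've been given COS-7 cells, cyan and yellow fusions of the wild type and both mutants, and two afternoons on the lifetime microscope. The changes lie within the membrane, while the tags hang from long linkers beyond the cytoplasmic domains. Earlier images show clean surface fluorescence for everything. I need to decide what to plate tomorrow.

What goes in my denominator? Efficiency is 1 − τDA/τD, and τD must describe that very construct without acceptor. Long linkers make one wild-type value tempting, yet distant mutations can coincide with baseline shifts that match FRET in size, even with clean trafficking. Whether that is rare remains unknown.

So I'll plate six dishes per afternoon, three cyan-only and three with matching yellow added, plus a non-interacting membrane control. I'll inspect the cyan-only values first, then pair amplitude-weighted lifetimes within each variant. Otherwise I might report looser packing when only the donor changed.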